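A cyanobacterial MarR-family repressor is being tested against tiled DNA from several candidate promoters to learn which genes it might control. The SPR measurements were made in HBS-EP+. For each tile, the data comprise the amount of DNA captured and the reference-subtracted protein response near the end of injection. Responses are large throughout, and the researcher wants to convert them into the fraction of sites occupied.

Begin with what the instrument senses, which is mass. One dimer on every tile would give

Rmax = captured DNA response × (dimer mass/tile mass) × 0.78.

If a fraction f of tiles each carries a particle of n dimers, then approximately

response/Rmax = f × n.

This ratio equals occupancy only when n is one. Sparse binding by large particles can thus resemble a filled operator, and ratios well above one suggest multimers or several sites.

Now consider what sets n. A single cysteine per monomer gives each dimer two possible links to others, allowing chains to grow in reductant-free HBS-EP+. Dilution, salt and competitor can lower f, but none cuts those chains.

It follows that reduction comes first. If the sequence contains cysteine, pre-reduce the repressor and remeasure with fresh 1 mM DTT in samples and running buffer, holding other variables fixed. Tiles that then stand out are the candidate targets.

This mechanism is inferred from limited evidence. Check it by mass photometry, looking for species larger than a dimer that vanish on reduction.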